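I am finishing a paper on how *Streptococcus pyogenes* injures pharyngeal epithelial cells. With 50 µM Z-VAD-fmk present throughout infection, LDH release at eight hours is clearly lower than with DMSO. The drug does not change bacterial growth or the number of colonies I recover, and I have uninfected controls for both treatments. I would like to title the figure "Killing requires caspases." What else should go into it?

First check whether the drug acts on the streptococcus's own enzymes. It secretes a cysteine protease, SpeB. In *Staphylococcus aureus*, the cysteine protease staphopain A promotes apoptosis-like epithelial death and is inhibited by Z-VAD-fmk, at least as purified enzyme. Bacteria can lose such an activity and still grow normally, so your counts do not clear the drug. Test this for SpeB before assuming it.

Run a fluorogenic assay on active, purified SpeB with drug concentrations bracketing 50 µM, alongside DMSO, enzyme-free and E-64 wells.

Next, cross drug and DMSO with wild-type, SpeB-deficient and complemented strains. For each, subtract your uninfected controls and compute 1 − (drug LDH / DMSO LDH). Extend the time course if the mutant kills slowly, since you need lysis to measure protection. If the drug still protects, it has a target besides SpeB. If it no longer does, it was blocking either SpeB or something downstream, possibly caspases.

Your title needs support from caspase knockouts and imaging of activation before rupture. For now, use "Z-VAD-fmk reduces LDH release at eight hours."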